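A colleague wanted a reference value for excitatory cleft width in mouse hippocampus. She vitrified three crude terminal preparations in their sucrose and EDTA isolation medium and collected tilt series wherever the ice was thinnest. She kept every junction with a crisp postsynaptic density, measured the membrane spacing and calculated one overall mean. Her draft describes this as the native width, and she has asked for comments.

A crisp density does not guarantee native spacing. Where the postsynaptic side survives only as an unsealed fragment, the gap may approach 40 nm, nearly a third above the intact figure. Where it forms a closed compartment, spacing generally remains in the low thirties. She should revisit the volumes, sort junctions into closed, open and undecidable, and give separate means. The closed ones supply an internal control and, if they agree with intact synapses, her reference value. Because widening is not established for every protocol, she should check it in all three preparations.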